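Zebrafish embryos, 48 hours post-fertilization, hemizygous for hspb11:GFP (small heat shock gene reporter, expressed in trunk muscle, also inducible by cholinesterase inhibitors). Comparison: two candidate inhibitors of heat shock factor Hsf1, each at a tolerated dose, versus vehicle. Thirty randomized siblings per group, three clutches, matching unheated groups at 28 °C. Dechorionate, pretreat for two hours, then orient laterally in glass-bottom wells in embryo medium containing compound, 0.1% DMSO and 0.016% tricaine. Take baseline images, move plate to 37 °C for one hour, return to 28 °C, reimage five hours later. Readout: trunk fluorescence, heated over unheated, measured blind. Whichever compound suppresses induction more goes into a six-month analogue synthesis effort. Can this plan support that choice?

I need lower induction to mean weaker Hsf1 activity. Randomized siblings, three clutches and blind measurement cover allocation and scoring. DMSO is matched, and the baselines and unheated groups should expose compound fluorescence or altered basal expression. Five hours is enough for GFP to mature.

Tricaine is there to hold the embryos still, but as written it stays for the whole six hours. It blocks sodium channels and silences the nerve-driven activity of the very muscle I am measuring. That matters because this reporter responds to cholinesterase inhibitors, which overstimulate muscle. So hspb11 appears to respond to muscle activity, and heat could induce it partly through contraction and calcium entry, with or without Hsf1.

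If so, tricaine could remove much of the induction even in vehicle, leaving me to rank compounds on a small remainder. Having it in every well would not restore that signal. Prolonged anaesthesia at 37 °C could also depress circulation and make an otherwise tolerated compound toxic, lowering GFP in a way that unheated controls would miss.

Could I simply wash it out? Then a compound that dampens movement might pass for an Hsf1 inhibitor. Heat may also activate Hsf1 perfectly well in paralysed muscle, in which case tricaine would help. Nothing stated tells me which applies, and six months of synthesis is too much to stake on a guess.

I would not choose from the plan as it stands. I would first run a vehicle-only heat pilot, comparing continuous tricaine with tricaine only during imaging, in control and hsf1-depleted embryos. I would then rank the compounds under a condition giving strong, Hsf1-dependent induction, and commit to synthesis only if the winner also suppresses heat-induced hsp70 RNA in unanaesthetized siblings.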